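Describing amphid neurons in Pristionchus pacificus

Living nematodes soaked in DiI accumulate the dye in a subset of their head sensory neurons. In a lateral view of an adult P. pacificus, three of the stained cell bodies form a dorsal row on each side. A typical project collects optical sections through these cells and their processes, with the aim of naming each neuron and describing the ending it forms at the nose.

Begin by locating ADL from the route of its axon. It is the only amphid neuron that bypasses the amphid commissure, entering the nerve ring laterally and dividing into dorsal and ventral branches. In P. pacificus, it is the posterior member of the row.

This anchor is necessary because homologous neurons can gain or lose dye uptake while the overall picture stays the same. The C. elegans row consists of ASK, ADL and ASI. In P. pacificus, ASI is unstained and the putative ADF is stained, so borrowing the familiar order misnames every cell. With ADL located, complete the work in four steps.

1. Stain with DiO as a separate marker. It fills only ADL and the more ventral ASJ, and therefore confirms the back of the row.
2. Count forward, assigning ASK to the middle cell and ADF to the anterior one.
3. Verify the names with reporters characterized in this species. Ppa-odr-7 marks ADF and the more ventral AWC, and Ppa-odr-3 marks ASK and the putative AWA.
4. Examine the endings last. ASK and ADL each bear one cilium, although C. elegans ADL bears two. ADF has a large, irregular swelling about 14 µm behind the adult nose tip, from which two cilia run into the channel. Calibrate that distance on pilot images.

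Cilium number cannot replace these steps. Two bundled cilia may look like one, and the putative AWA, which does not fill, also has a pair. Channel position and order of entry into the sheath are unreliable too, as they can vary between the sides of one worm.

The names are provisional and imply nothing certain about function. Ultrastructural evidence is limited, and while ADL is well supported, ADF is named largely for its ending. For dauers, other stages or other species, derive the map afresh from axons, positions and independent markers.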